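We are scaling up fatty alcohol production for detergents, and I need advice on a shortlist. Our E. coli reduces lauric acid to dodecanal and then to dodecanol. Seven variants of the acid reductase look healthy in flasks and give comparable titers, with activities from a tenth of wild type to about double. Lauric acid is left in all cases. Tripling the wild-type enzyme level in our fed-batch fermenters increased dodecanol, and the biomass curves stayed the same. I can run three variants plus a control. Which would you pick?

Pick from the top of your activity range. Your result with the tripled enzyme level decides this.

With an aldehyde in the pathway, unused acid is sometimes misleading. If the reductase outpaces the next step, the aldehyde can harm the culture and cycle back to acid, and a weak variant may then do best at scale. You have already pushed activity upward under real production conditions, however, and gained alcohol at no cost in biomass. Your fastest variant also falls within the increase you tested. You can read the leftover lauric acid in the ordinary way, as a sign that more reductase activity would help.

Estimate each rate from kcat × S/(Km + S) for a reasonable span of lauric acid concentrations, using kcat/Km to separate close candidates. Put the three highest into the fermenters at your original expression level, with wild type as the control, and leave the slow variants in the freezer. Keep your existing feed, and measure dodecanol, acid and cell density as the runs proceed. Choose on titer, and confirm the advantage in replicate runs before further engineering.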